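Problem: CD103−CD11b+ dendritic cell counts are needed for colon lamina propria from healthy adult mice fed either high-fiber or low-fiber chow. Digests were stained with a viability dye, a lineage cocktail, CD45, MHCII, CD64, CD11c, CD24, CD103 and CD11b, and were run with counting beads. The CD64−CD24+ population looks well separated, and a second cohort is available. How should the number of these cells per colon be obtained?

Remedy: Stain the second cohort with CD14 and CD26 added, and plot them against each other within the CD64−CD24+CD103−CD11b+ gate. Roughly 30% of this gate is CD14+, comprising CD26+ dendritic cells (DCs) and CD26− atypical macrophages. These macrophages lack CD64, F4/80, CD88 and CX3CR1, so your present count probably runs high. Dumping CD14+ cells would sacrifice real DCs. For each mouse, multiply the gate count by the combined CD14−CD26+ and CD14+CD26+ fraction. Report the first cohort as "CD64−CD103−CD11b+ mononuclear phagocytes."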